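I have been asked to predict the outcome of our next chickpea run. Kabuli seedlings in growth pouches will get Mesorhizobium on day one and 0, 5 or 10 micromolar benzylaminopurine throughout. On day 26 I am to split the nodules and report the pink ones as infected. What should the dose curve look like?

I would be trusting one identifier outside the conditions that made it trustworthy. Whatever else carries it there will join my tally. Antibody beads meant for astrocytes do this in young mouse brain, bringing along myelin-lineage cells, probably because some display the same antigen.

My stowaways would be cytokinin-induced pseudonodules, which at these doses can colour by week three or four. So I expect both treated points to read too high, by an amount I can't predict. A real decline might look flat, or even like a rise.

Since chickpea pseudonodules can be pink, with peripheral vascular bundles, and still lack rhizobia, splitting them won't establish infection. I'll cut central 100 micrometre sections, pink specimens included, and stain with 0.05% toluidine blue at pH 4.4. With uninoculated, hormone-treated roots as my negative reference, I'll count only structures whose large central cells have dark purple contents.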